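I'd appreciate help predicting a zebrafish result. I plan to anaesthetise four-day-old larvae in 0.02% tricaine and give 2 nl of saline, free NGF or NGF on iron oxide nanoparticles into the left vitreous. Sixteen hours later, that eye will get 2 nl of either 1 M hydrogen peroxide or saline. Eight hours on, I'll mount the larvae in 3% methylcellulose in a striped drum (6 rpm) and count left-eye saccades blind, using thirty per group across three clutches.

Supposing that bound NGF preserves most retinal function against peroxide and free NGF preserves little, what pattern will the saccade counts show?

I'll start with what drives the count. The larvae will be five days old at testing, when the optokinetic response is well developed. Moving stripes produce slow tracking followed by resetting saccades, so a damaged retina should give weaker tracking and fewer resets. Brief tricaine anaesthesia should have worn off long before then.

Could the injections themselves spoil this? Two punctures and 2 nl volumes are appreciable for such a small eye, and particles could scatter light. But every group gets both punctures, and the larvae given particles followed by saline will reveal any cost of the formulation. To erase the pattern, the procedure would have to nearly abolish the response, or the particles would have to impair vision about as much as peroxide does. With the lens spared, hours of recovery and broad, high-contrast stripes, I think either is unlikely. A modestly lower baseline is more plausible.

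I also wonder about the untreated right eye, which sees the drum and can drive some left-eye movement through binocular coupling. That would hide the injury if it fully substituted for left-eye input. In larvae, however, an eye generally tracks more strongly when it is itself stimulated, so I expect residual saccades and a narrower difference between groups, with their order preserved. Screening the right eye's view would sharpen the contrast.

I therefore expect the three groups given saline as their second injection to have high, similar counts. Saline followed by peroxide should give clearly fewer saccades, though probably not zero, and free NGF followed by peroxide should be about as low or slightly higher. Bound NGF followed by peroxide should give counts above both of those groups, approaching its own uninjured control.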